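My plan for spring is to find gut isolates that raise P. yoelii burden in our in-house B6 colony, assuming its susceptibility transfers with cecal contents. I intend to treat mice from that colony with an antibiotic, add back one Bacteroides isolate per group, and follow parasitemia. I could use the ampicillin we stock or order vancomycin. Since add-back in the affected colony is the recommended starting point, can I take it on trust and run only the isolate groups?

A quick run could have me crediting an isolate for susceptibility that never went away, or that returned unaided once the drug stopped. The procedure works with vancomycin in Charles River mice, but I can't assume the same of our colony or another drug. Ampicillin makes those mice resistant while leaving Bacteroides abundant, as does gentamicin, so resistance alone wouldn't show that I had removed my candidates.

I therefore need two checks of my own. Fecal qPCR before and after treatment must show that the candidates are depleted. Antibiotic-only mice must also stay resistant, relative to untreated colony mates, when challenged on the same day as the add-back groups.

The choice of recipient still makes sense, since germ-free or untreated other-vendor mice can miss an isolate that works in the treated colony. I should copy the whole procedure before changing any of it, which means 0.25 g/L vancomycin in the water for two weeks, renewed weekly, then eight daily gavages off the drug before infection.

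I'll order vancomycin, pilot both checks, and screen with both control groups if they pass.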